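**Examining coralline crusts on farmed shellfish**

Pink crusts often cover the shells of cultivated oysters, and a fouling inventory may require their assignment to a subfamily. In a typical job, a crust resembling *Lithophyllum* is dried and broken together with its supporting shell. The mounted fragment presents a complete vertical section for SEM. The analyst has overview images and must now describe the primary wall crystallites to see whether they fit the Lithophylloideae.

Begin where the alga meets the shell. The cells growing directly on it form the primary hypothallus, and in *Lithophyllum* hypothallial walls show the clearest plates. The perithallus above offers far more wall, but its crystallites often appear ragged or granular and invite misclassification. The epithallus is usually unclear too.

1. Locate intact basal cells. If they are crushed, use secondary hypothallus spreading across a buried conceptacle roof.
2. Magnify the junction of neighbouring filaments. Cross walls carry little primary calcification.
3. Inspect the outermost layer, leaving aside the radial secondary rods and the grains lining the lumen.
4. Seek closely packed rhomboids about 0.3–0.4 µm wide. View them face-on, since their edges mimic rods.
5. Repeat in several cells, and state the tissue alongside each score.

Such plates, together with radial secondary rods, support the Lithophylloideae even when the perithallus looks granular. This tissue preference rests on limited observations, and experience elsewhere is mixed. Verify it in the same tissue of sequenced material, particularly if other genera may be present, because they might also have hypothallial rhomboids.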